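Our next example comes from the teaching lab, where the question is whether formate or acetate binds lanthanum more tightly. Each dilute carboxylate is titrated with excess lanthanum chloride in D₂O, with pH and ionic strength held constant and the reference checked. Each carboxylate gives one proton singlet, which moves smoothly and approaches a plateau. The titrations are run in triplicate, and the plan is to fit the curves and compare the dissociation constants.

Is there any reason to change that plan? Recall when rankings like this get into trouble. A molecule offers several proton signals, their fitted constants disagree, and the order depends on which you believe. There you would inspect the separate fits, share one Kd where justified, and see whether the order survived losing each probe.

But look at our spectra. Formate has one proton, and acetate's three methyl protons are equivalent. The metal contributes none. With a single curve per titration, we have no competing probes to reconcile and nothing to leave out.

So go ahead as planned. Fit each singlet to δ = δ₀ + Δδmax·L/(Kd + L), where L is the lanthanum concentration. The smooth movement is consistent with fast exchange, and the approach to a plateau lets you separate Kd from the limiting shift. Look over the residuals as you always would, and calculate confidence intervals from the triplicates. If the difference exceeds its uncertainty, the carboxylate with the lower Kd binds more tightly under these conditions.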